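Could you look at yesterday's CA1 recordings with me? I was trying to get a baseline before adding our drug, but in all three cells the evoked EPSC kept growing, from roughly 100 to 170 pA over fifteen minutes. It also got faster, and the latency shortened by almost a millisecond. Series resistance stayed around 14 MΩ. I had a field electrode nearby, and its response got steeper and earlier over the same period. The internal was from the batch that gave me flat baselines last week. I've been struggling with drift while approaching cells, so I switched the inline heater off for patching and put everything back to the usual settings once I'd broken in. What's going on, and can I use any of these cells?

Your slice was almost certainly warming up. Switching the heater back on after break-in meant that each baseline began while the bath was still climbing towards its set temperature. Warming speeds axonal conduction, transmitter release and channel gating, giving an earlier, faster and often larger EPSC. The field response changed too, which places the cause outside the patched cell, and the steady series resistance rules out improving access.

To confirm it, put a thermistor beside the slice and repeat the heater sequence while recording only the field response. Latency and slope should follow the temperature and reverse on cooling. The controller may report the temperature at the heater, which can settle well before the chamber does.

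For the next session, I would do the following:

1. Leave the heater on throughout, keep flow steady at about 2 to 3 mL/min, and give each slice fifteen to twenty minutes to equilibrate.
2. Tackle the drift directly. If the pipette moves, check the holder seal and any tension on the cable or tubing, then let the tip sit in the bath for a minute or two. If the tissue moves, check the harp, bath level and suction.
3. Prewarm the ACSF reservoir while gassing it, which reduces bubbles forming in the heater.
4. Require five to ten minutes of stable latency and amplitude, within about 10% and without a trend, before adding drug.

If you still have to patch cool, wait until both the chamber temperature and EPSC have plateaued. Running everything at room temperature also works if it suits your question, but don't pool those cells with warm recordings.

I wouldn't use yesterday's drifting periods as baselines or try to subtract the trend. A cell is usable only if it went on to give a stable baseline at your normal temperature before any drug arrived. Otherwise, exclude all three from the drug analysis. There is no reason to replace the internal.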